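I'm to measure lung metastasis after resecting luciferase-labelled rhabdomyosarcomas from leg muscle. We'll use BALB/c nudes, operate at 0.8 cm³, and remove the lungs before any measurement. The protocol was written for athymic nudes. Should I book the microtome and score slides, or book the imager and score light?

Glare from a regrowing primary is the obvious worry, but the lungs will be out of the animal.

What bothers me is that one method asks two things of a positive: that it exist, and that it be substantial. Anything meeting just the first condition vanishes from the count. I'm reminded of a repaired protease that can cut its substrates yet fail to take up the standard activity probe, possibly because binding is altered. Insist on labelling and you call it dead.

My equivalent would be a colonised lung too dim to register, so I'd underestimate spread. Ewing sarcoma can do this: luminous lungs in athymic nudes, none in BALB/c nudes, yet around 60% affected on histology, probably because deposits grow more slowly. Labs don't all agree, and mine is another tumour, so this is only a suspicion.

Microtome, then. I'll pilot ten untreated mice, image and fix every lung, and read evenly spaced H&E sections. The fraction of histology-positive lungs that glow should show whether imaging is usable. I'll power the main experiment on the slide counts.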